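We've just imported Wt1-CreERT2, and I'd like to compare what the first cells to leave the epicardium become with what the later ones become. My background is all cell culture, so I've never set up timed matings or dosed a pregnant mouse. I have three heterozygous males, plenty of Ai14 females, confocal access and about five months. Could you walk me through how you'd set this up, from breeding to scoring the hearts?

I'd compare single pulses at E9.5 and E11.5, collecting both at E17.5. Cells mostly leave from about E12.5, and early labeling also marks later leavers, so your groups will overlap. Add an E13.5 pulse to enrich for late leavers, and infer what the first leavers become from which fates lose label as dosing gets later.

Spend the first month practicing plug checks and gavage with your animal staff and confirming protocol approval. Pair each male with one or two females in the evening and check every morning, calling noon on plug day E0.5. A gain of about 2 g by E9.5 suggests pregnancy. Half the embryos will carry Cre.

Dissolve tamoxifen at 10 mg/ml in corn oil and gavage 50 to 75 mg/kg. For sharper timing, use 4-hydroxytamoxifen. Collect before birth, because treated dams often struggle to deliver.

Use month two for a pilot, including oil-only controls and hearts taken 24 to 36 hours after dosing. Compare epicardial coverage between pulses, since driver strength may change with stage and poor recombination can mimic a small contribution. Coronary endothelium also expresses Wt1, especially later, so red endothelium doesn't prove epicardial origin. Then collect three or four litters per group, leaving month five for scoring.

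Fix hearts in 4% PFA for two hours at 4 °C and cryosection. Stain for PDGFRα (fibroblasts), SM-MHC (smooth muscle), PDGFRβ (mural cells) and ERG (endothelium). Score blind, reporting each fate as a fraction of red cells beneath the surface, with litter as your replicate. To see which fates lose label first, also compare the percentage of each cell type that is red within each heart.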